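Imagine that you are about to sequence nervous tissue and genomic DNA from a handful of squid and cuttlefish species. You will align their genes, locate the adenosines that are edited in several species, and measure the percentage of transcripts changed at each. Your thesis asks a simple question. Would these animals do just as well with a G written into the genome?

You will be tempted to answer yes for every edit that recreates an ancestral residue, and set those aside. But history tells you only that G was acceptable once, and you could be throwing adaptation away. Keep them, and ask whether G actually takes over.

Start by comparing substitution to G at old recoding sites and at synonymous edited sites. Which is faster depends on whose analysis you read, so see whether your answer holds when you swap species and, separately, when you change how ancestral editing is called.

Now, as an opening test, suppose every site simply wants A or wants G. Take each path from ancestor to descendant in turn. Cover up the descendant, because a site that has become G cannot show editing. Accept a site as ancestrally edited only if at least two species off that path edit it, one or more descending from your ancestor.

Count the sites edited above 10%, calling the nonsynonymous ones N and the synonymous ones S. Below 5%, call them Nw and Sw. Assume weak sites want A, and that stronger unwanted editing is purged no less efficiently. Then no more than NA = S × Nw/Sw want A, leaving at least NG = N − NA wanting G.

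Get nonsynonymous and synonymous A-to-G rates, RN and RS, from comparably conserved unedited adenosines in edited genes, once within 200 bases of recoding sites and once farther out. You expect NA × RN + NG × RS substitutions. That is a floor only if these rates carry over to edited positions and sites wanting G reach at least RS.

Simulate this a million times with sampling error in rates and counts. Your P is the share of totals no larger than the real one. Repeat with other trees and cutoffs.

This cannot pick out single sites or judge weak or species-specific ones. If a shortfall fades or reverses under any check, report that and offer no adaptive percentage. If it holds throughout, conclude that the set collectively supports useful editability.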